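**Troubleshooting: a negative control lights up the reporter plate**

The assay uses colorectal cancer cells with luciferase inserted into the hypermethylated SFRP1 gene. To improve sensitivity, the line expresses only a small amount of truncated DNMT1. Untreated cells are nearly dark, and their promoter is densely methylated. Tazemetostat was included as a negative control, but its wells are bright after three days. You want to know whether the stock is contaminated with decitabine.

Clean tazemetostat can do this. In such a hypomorph, EZH2, EED or class I HDAC inhibitors alone can raise a reporter roughly tenfold or more without demethylating it. The remaining DNMT1 probably maintains methylation but recruits histone-modifying repressors poorly, so a dark, methylated reporter may already be primed.

Before discarding the stock, confirm what your allele deletes. Run separate 72-hour dose series of decitabine, tazemetostat (around 1 µM) and mocetinostat (around 300 nM) in the hypomorph and parental cells. Divide treated signal by vehicle signal within each line, then bisulfite-sequence the promoter.

Decitabine should give the strongest induction and lower methylation. Clean tazemetostat should leave methylation unchanged and do much less in parental cells. Support that reading with qPCR of several methylated genes and promoter ChIP for H3K27me3 loss. If the pattern holds, keep the stock and use vehicle as your negative control.

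This behavior is known from one cell background and one allele, so measure its size yourself. Restoring full-length DNMT1 would test the proposed cause.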